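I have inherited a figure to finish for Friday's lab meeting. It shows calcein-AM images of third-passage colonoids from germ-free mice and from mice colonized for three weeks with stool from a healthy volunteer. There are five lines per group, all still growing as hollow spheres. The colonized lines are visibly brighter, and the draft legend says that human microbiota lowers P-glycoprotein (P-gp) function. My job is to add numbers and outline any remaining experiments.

Before I quantify anything, I need to ask whether brightness measures what the legend claims. Calcein appears when esterases cleave the dye before it leaves the cell. Colonization can increase carboxylesterases considerably more than it increases P-gp, so these lines could be brighter while pumping harder. If the spheres are apical-in, exported dye also ends up inside my outlines. I can't get the sign of the effect from these pictures.

Could I just divide inhibited by untreated brightness? With rate constants h for cleavage, p for pumping, and d for leakage, a simple model gives 1 + p/(h + d). Cleavage drops out only if it is much slower than leakage, and I can't assume that.

So Friday's legend will read, "Colonoids from colonized mice were brighter; this assay does not separate hydrolysis from efflux." Even "suggests lower P-gp function" would go too far.

Esterase induction is itself an unproven explanation, and three passages may have erased it. First, then, I'll measure carboxylesterase 2 and P-gp expression in these cultures, plus initial calcein-AM hydrolysis per milligram of lysate protein. I won't divide the images by those rates, because the relationship isn't simply proportional.

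Second, I'll stain P-gp alongside villin to see which way the pump points.

Third comes the experiment that answers the question. I'll seed all ten lines separately on permeable inserts and confirm their barriers. Then I'll follow digoxin, which needs no activation, across them in each direction, with tariquidar or vehicle.

Fourth, I'll calculate each permeability as linear transport rate/(membrane area × initial donor concentration). The efflux ratio is the basolateral-to-apical value over the apical-to-basolateral value, and tariquidar should pull it toward one.

Finally, I'll compare the inhibitor-sensitive efflux, counting each mouse once. If it conflicts with apical P-gp abundance, I'll find out why before writing a conclusion. Whatever I find will apply to this one volunteer's microbiota.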